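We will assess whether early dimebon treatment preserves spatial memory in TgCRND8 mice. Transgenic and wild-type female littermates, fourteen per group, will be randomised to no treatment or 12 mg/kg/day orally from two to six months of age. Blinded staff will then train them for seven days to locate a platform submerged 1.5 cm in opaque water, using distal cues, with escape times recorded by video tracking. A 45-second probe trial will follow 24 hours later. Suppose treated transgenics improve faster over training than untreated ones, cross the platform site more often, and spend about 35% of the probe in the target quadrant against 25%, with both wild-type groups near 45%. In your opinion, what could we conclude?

Let's start with what the camera records, which is where a mouse swims and for how long. Escape time depends on memory, but also on speed, eyesight and willingness to leave the water. Dimebon acts at histamine and other amine receptors, so we should ask whether altered performance could produce these scores with no memory benefit.

Suppose it only made mice faster or keener. We could get shorter escapes and more platform crossings, because a longer path crosses everything more often. But a mouse ignorant of the location would still spend about 25% of the probe in the target quadrant. We have 35%, or about 16 seconds against 11, with the platform removed, so the search has become directed. Treated and untreated wild types both score near 45%, which also argues against substantial general stimulation or sedation.

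Could the drug instead help transgenics see the distal cues? We would need a visual deficit severe enough to hold untreated transgenics at chance, and a drug that selectively repairs it. The wild types cannot strictly exclude that, but nothing here suggests it, and any inherited poor vision from the background strain should be spread across randomised littermates. Swim speeds from the existing tracks and a visible-platform session would be supporting checks.

Provided the differences hold statistically, we can conclude that early dimebon partially preserves spatial learning and 24-hour memory in six-month-old female TgCRND8 mice, closing about half the probe deficit without evident benefit in wild types. This does not tell us whether it slows amyloid pathology or supports cognition by another route.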